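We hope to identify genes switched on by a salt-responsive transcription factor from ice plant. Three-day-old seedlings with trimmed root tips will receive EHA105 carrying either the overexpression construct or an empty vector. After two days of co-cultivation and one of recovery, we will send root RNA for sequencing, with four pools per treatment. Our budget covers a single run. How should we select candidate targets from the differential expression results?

Before choosing thresholds, move the sampling to cotyledons, because your comparison needs tissue that makes the factor. With EHA105, young ice plant seedlings express chiefly there, and GUS staining reveals nothing in roots, even though trimming them improves transformation. Root libraries could therefore suggest, wrongly, that the factor has no targets.

First stain whole seedlings given intron-containing GUS under your promoter, since the evidence for this pattern is limited. Then collect cotyledons from both treatments after recovery, blotting and freezing them promptly. Use n = target mass / mass per cotyledon pair for each pool, within column capacity. Confirm the transgene by RT-PCR with reference, no-RT and plasmid controls before paying for libraries.

Rank genes against the empty-vector cotyledons at a controlled false discovery rate. Avoid a steep fold-change cutoff, because expressing cells may be a small minority, and validate candidates separately.

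If root targets are essential, pilot A. rhizogenes A4 or A8196 and harvest one to two days after co-cultivation, before expression fades. That option is less certain, so verify it with intron-containing GUS.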